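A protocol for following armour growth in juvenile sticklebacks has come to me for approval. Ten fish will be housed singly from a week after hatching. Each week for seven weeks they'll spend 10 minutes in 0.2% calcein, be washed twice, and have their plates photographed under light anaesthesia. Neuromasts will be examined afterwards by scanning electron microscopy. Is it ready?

Staining the same animals again and again makes me pause, since a label that becomes unreliable can imitate a developmental change. That's reported for DASPEI in sticklebacks, where missed neuromasts could seem to arrive late. The cause is unknown and labs' results are mixed, so any weekly DASPEI schedule should be checked against stage-matched siblings stained once.

But that concern requires repeated DASPEI, and these fish never receive any. Their only dye is calcein, which works weekly at this dose for about two months. Seven weeks is within that.

I'll approve it as written, following all ten fish throughout and counting any calcified sliver as a plate.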